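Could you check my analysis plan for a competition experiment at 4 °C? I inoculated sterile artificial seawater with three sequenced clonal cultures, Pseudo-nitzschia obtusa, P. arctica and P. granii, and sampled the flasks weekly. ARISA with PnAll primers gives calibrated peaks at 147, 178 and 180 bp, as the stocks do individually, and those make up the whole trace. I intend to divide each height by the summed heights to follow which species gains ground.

Your plan is sound. Summing every peak causes trouble in natural polar samples, where PnAll also amplifies Fragilariopsis oceanica at 190 bp and where unidentified products may come from other genera. Your flasks received only three identified clones in sterile medium, and each peak matches one of them. The total signal is therefore already the Pseudo-nitzschia signal, and nothing needs removing.

For each flask and week, add the three heights and divide each height by that sum. Keep the bins at 1 bp resolution so that P. arctica at 178 bp stays distinct from P. granii at 180 bp. Use the same PCR conditions and detection threshold throughout, then plot the proportions against time, treating flasks as your replicates. If you want the number of species still detectable, simply count the peaks.

Describe the results as shares of amplified ITS1 copies, because copies per cell can differ among species. A rising share shows that a species is gaining on its competitors, while absolute growth rates would need cell counts.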